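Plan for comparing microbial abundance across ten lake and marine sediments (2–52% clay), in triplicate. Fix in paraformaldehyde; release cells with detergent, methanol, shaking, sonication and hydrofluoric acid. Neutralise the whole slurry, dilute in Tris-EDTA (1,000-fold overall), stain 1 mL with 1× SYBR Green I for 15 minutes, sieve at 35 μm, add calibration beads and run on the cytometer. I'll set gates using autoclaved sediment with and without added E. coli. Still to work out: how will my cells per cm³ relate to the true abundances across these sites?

Let's follow one cell through. It is fixed, shaken off its grain and exposed to acid that dissolves some of the surrounding mineral. It could stay attached or break, but fixation and prompt neutralisation should keep those losses moderate. Because we keep the whole slurry, it then enters the stain alongside residual clay, organic matter and any precipitates.

For the next 15 minutes, its DNA competes with all that material for a cationic dye. Roughly, 1 mL of 1× SYBR Green I holds one or two nanomoles, while our diluted aliquot represents up to a milligram of original sediment. A milligram of clay can carry around a hundred nanomoles of exchange sites or more. Even if the acid removes most of it, the remainder and the organic matter could take up much of the dye. Our cell, probably small and with little DNA, then reaches the laser too dim to separate from debris.

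Would our controls tell us? The beads carry their own fluorescence, so they look normal. Cultured E. coli are large and rich in DNA, so they can remain visible when native cells have dropped below the gate. Autoclaved sediment shows us the background, but not the cells hidden in it.

We should therefore expect undercounts, plausibly several-fold or worse, and probably greatest in clay-rich or organic-rich sediments. That could distort site rankings despite tight triplicates, and no single correction factor would fix it. Before the survey, we should titrate dye well above 1× on contrasting sediments until native counts plateau, and check that further dilution leaves calculated abundance unchanged. If background gets too high, we can stain with concentrated dye on a membrane, rinse and resuspend, or separate cells by density first. We should then check those counts against microscopy across the clay range.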